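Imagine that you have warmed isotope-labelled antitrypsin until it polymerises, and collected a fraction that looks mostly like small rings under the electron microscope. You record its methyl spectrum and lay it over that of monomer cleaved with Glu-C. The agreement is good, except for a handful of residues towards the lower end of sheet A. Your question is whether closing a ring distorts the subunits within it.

A quick interpretation would report strain in the ring when the disturbance may lie entirely in the monomer. Ask where the enzyme cut. Glu-C opens the loop at P5–P4, so four residues never enter the sheet, and nearby methyls shift by as much as 0.3 ppm or so. The protein is still very stable, so a melting curve gives you no warning.

The proper comparison is with protein opened at P1–P1′, and for that we use chymotrypsin. Much of your antitrypsin will become covalently attached to the enzyme, so budget generously and try a small digest first. Combine two moles of enzyme with three of antitrypsin, hold them at 37 °C overnight, and quench with inhibitors. Recover the free cleaved form by anion exchange and check it on a gel.

Now match the rings' buffer and temperature, and compute Δδ = √[ΔδH² + (ΔδC/4)²] against each monomer. Whatever vanishes with the chymotrypsin product was caused by strand length. Expect almost complete agreement, which tells you the subunit's fold but gives only indirect information about its connections.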